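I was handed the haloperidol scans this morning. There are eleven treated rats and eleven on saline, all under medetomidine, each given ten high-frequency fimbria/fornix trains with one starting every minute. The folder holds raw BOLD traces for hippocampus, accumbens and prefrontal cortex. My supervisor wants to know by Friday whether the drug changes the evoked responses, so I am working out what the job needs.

I am tempted to average each group, but about half of these rats will probably have a first hippocampal response that stays high, suggesting afterdischarges. Their second and third responses will look small, their late hippocampal responses larger, and their prefrontal activation possibly weaker. Deleting train one or correcting baselines won't undo that.

If the states differ by D, which I can estimate from the saline rats, and the groups have afterdischarge fractions p1 and p2, pooling shifts my answer by (p1 − p2) × D. With eleven per group, chance alone typically gives about 0.2 × D either way. Mixing adds variance too.

So sorting comes first. I'll normalize each hippocampal trace to its initial baseline, without filtering away slow elevations. With treatment hidden, I'll plot first-response recovery times and cut between the clusters. If there's only one pattern, I won't split. Any rescan gets classified afresh, since rats can switch. The hippocampal label goes on every region, because the accumbens may show nothing prolonged.

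Next I'll count states per group. A drug effect on those counts would be a finding, and could bias within-state comparisons. I can't exclude that with so few rats, so I'll show the all-animal comparison too.

Each response becomes 100 × (signal / baseline − 1), against the preceding 12 seconds. I'll average trains five to ten into one value per rat and region, and examine train one separately. Then I'll fit amplitude ~ treatment × state, expecting five or six rats per cell. If only the afterdischarge class is big enough, I'll restrict the test and conclusions to it. I'll also compare time to peak, which can move independently.

Finally, I'll check that splitting shrinks the spread after train one and that ambiguous sessions don't decide the result. This marker is indirect and rests on small groups, so I'll ask whether anyone recorded field potentials.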